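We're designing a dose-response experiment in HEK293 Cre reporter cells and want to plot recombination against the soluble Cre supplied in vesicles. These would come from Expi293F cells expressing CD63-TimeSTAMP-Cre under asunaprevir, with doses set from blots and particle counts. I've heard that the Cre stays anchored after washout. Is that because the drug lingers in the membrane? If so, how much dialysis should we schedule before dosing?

The Cre does stay anchored, but the reason is unknown. Lingering drug could explain it, or the protease may simply be inactive in isolated vesicles, so don't build the experiment around dialysis. Your planned preparation would supply almost no soluble Cre at any dose, even after days of warming.

Exclude asunaprevir from transfection through purification, and harvest at about 48 hours. This gives free Cre alongside some fusion, in a proportion you can treat as fixed. Blot a known number of particles and calculate each dose as particles added multiplied by free Cre per particle, using only the free band.

If you can rebuild the construct, use a Synechocystis DnaB mini-intein bearing C1A and S155D, which loads more free Cre. Those vesicles produce no recombination alone in HEK293 reporters, so add about 50 µM chloroquine to make it detectable.

If you keep TimeSTAMP, whose delivery is unproven, test your highest dose first. If it gives recombination, proceed to the full curve. If it does not, repeat that dose with chloroquine before committing more vesicles.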